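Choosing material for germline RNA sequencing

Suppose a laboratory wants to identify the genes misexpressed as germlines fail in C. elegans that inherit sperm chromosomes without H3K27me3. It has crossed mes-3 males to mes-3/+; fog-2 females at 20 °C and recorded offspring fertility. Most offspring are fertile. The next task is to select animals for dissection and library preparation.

Sequencing these animals immediately could yield a list of supposed sterility genes from germlines that were never going to fail. The cross must first produce the phenotype, and this reportedly depends on mothers carrying both mes-3/+ and homozygous fem-2(ts). Although fog-2 also prevents selfing, it is not a validated replacement. Nor is zygotic MES-3 a good first explanation for the fertility, since most heterozygous offspring are sterile in the sensitized cross.

Derive both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. Mothers are the GFP-positive daughters of L4s transferred to 24 °C, verified to lack self-progeny. Fathers, grown at 15 °C, are first-generation GFP-negative homozygotes or, for controls, their heterozygous brothers. Offspring are conceived and reared at 15 °C.

Commit to libraries once three independent crosses show high sterility with unmarked sperm and little in controls. Match samples by offspring genotype, and leave siblings from each batch to be scored as adults.

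Because support for the maternal requirement is limited, retain the original cross for comparison. Label the resulting gene list with maternal genotype and temperatures, as it may not describe wild-type animals.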